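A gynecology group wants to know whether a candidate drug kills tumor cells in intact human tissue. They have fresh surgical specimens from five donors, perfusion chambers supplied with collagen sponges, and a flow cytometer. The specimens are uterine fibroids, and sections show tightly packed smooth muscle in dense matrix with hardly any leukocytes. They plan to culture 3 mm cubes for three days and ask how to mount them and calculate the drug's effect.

A day-three viability reading arises from two processes: some cells leave the tissue, and some of those remaining die. Ignoring division, start with N cells, let r be the fraction retained, and let v be the live fraction among those. The tissue then holds N × r × v live cells. Staining the dissociated tissue estimates only v, so it describes survival well when r is close to one.

What sets r is largely anchorage. In tonsil or lymph node, lymphocytes are loosely held, and perfusion between collagen sponges washes them out and lowers viability. Those tissues should be embedded in 0.5% agarose.

These specimens, however, are smooth muscle bound in dense matrix, with hardly any leukocytes. The cells of interest are fixed in place, r should be near one, and the expression reduces to N × v. The ordinary sponge mount is appropriate, and the procedure follows.

1. Reserve fresh pieces from each donor and measure their viability, v(fresh), since specimens differ before culture begins.
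2. Sandwich matched cubes between collagen sponges in separate drug and vehicle chambers.
3. Perfuse both for three days with the same medium volume and flow, so that only treatment differs.
4. Dissociate half the pieces, stain with Annexin V and DAPI, and take the double-negative fraction as v.
5. Section the remainder to look for dead centers and thinning cell density, because cells that have disintegrated never reach the cytometer.
6. Calculate v(vehicle) / v(fresh), which describes how well the culture maintained the tissue.
7. Calculate the drug effect as 1 − v(drug) / v(vehicle). Dividing by the vehicle value accounts for the loss of viability that both chambers share.

Report the five donor effects with their mean and spread. Cubes cut from one specimen share a history, so the donor is the unit of replication.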